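Substances that follow a target through extraction can prevent it from being seen. When DNA is isolated from cat faeces, inhibitors can come too, slowing PCR and concealing parasites even though control DNA in water amplifies normally. A preliminary chloroform and methanol wash lessens the problem, while the DNA mostly stays with the solids.

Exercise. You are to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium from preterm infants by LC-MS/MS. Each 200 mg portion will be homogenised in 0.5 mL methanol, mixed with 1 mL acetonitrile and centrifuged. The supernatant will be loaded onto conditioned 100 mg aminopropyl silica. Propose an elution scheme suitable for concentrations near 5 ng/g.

Solution. The two markers, like parasite DNA, are minor components of a complex material. Methanolic ammonia would recover them with interferences that probably suppress ionisation, much as faecal inhibitors reduce a PCR signal by a different mechanism. Low concentrations could be reported as absent.

Here the sorbent holds the target during washing. You could not deduce its selectivity from acidity alone: ammonia must be supplied in acetonitrile to elute EtS while retaining EtG and the interferences.

After washing with methanol and drying, apply 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile and keep the EtS. Then apply 1 mL of 1% formic acid in methanol to discard interferences while EtG stays put. Rinse with methanol, dry, and obtain EtG with 1 mL of 3% formic acid in methanol. Keep the fractions apart until dry.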